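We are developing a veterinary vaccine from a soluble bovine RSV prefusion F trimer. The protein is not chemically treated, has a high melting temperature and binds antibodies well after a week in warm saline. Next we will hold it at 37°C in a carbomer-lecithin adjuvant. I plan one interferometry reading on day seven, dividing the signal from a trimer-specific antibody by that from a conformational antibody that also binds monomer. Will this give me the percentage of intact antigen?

Each binding signal comes from whatever protein still carries that folded epitope, so a ratio of two signals hides any damage they share. That matters in your adjuvant. With thermostable, unfixed HIV Env, carbomer-lecithin at 37°C can remove both trimer-specific and receptor-site binding within three days, whereas saponin complexes leave about half after a week. If F behaves similarly, your day-seven ratio will be background divided by background.

The mechanism is unknown and F may differ, so run a pilot. Sample the real formulation at 0, 2, 6, 12, 24, 48 and 72 hours, alongside a saline control. Use the lowest practical dilution for late samples. For each antibody, report 100 × response / untreated starting response within the linear range.

Run native gels too. If you add an antibody against opened forms, report its response directly, because it can stay negative while trimer disappears. If loss is rapid, try another adjuvant or lightly cross-linked protein and repeat the test. Fast decay in a tube does not prove that the vaccine will fail in cattle.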